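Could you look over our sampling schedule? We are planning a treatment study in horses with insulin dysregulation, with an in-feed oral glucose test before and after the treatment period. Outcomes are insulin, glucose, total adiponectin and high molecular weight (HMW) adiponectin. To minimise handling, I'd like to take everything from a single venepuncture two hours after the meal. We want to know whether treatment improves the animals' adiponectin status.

The change that matters most is adding a draw before the meal. Total adiponectin seems to tolerate your schedule, but HMW adiponectin commonly climbs some 20–50% during the test, which can conceal low resting values. The climb differs between horses and is poorly predicted by their insulin response, so you cannot reliably remove it later.

1. Take away hay and concentrates at least three hours ahead, and prevent access to lush grazing.
2. Place a catheter if repeated needles are a concern.
3. Immediately before offering the glucose, sample for both adiponectin measurements, insulin and glucose.
4. At two hours, sample for insulin and glucose.
5. Repeat these conditions exactly after treatment, and judge HMW adiponectin and its ratio to total from pre-meal values alone.

To see how much timing matters in your herd, assay HMW in the later tube too, and test the same-day differences with a Wilcoxon signed-rank test. Keep the early draw even if you switch to syrup, whose effect on HMW adiponectin is untested.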